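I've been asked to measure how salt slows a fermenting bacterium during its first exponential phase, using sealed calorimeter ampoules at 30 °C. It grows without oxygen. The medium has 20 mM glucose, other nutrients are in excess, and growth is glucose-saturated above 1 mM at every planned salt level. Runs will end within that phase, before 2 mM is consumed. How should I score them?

Running out of air is the obvious worry with sealed ampoules, but this organism needs none.

More interesting is that I'd be reducing each culture to one number. That hides effects when the number covers components that respond differently, some staying put or pulling against others. In full batch cultures, an inhibitor can leave the initial rate nearly normal while altering a later phase, or while shifting maximal rate and nutrient affinity in compensating directions.

But I have only one component. My question and my runs cover a single phase, and glucose stays above 18 mM, far beyond saturation at every dose. Affinity therefore contributes nothing appreciable, and the observed rate is the maximal rate.

I'll use the ordinary analysis: subtract the baseline, plot the logarithm of heat flow against time, and fit the straight stretch. Then I'll divide each slope by the control's and plot that ratio against salt concentration.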